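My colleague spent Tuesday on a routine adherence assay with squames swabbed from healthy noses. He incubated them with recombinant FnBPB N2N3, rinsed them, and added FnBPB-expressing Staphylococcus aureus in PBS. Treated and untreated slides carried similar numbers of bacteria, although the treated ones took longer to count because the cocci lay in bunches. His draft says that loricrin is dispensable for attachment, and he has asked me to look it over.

That conclusion does not follow, and the bunches are the warning. Domain bound to the squames may have linked to FnBPB on the cocci, replacing the attachment sites it covered. This explanation is still a hypothesis, but leaving out zinc does not exclude it. He should repeat the assay with ClfB N2N3, a different loricrin binder, keeping buffer, FnBPB and nonbinding ClfA as comparisons and matching protein molarity. Beside every total, he should report the proportion of clustered bacteria. If ClfB inhibits and ClfA does not, ligands shared with ClfB are implicated after all.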